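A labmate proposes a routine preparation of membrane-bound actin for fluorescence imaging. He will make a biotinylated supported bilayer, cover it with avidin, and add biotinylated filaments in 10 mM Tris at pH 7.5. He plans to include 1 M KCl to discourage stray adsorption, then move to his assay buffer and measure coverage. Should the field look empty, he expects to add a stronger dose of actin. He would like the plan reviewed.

Most people would reach for more actin too, but concentrated additions can deposit tangles, and they leave the buffer problem untouched. Avidin-coated bilayers at pH 7.5 capture very little biotinylated actin in ten minutes at 1 M KCl. At 50 mM they are densely covered within minutes, so he should load there. The 1 M buffer suits native streptavidin, while neutravidin works at both concentrations.

He should form a DOPC bilayer on glass with 0.1 mol% biotin-PEG lipid, coat it and rinse. The fluorescent filaments should be phalloidin-stabilised, with biotin on one monomer in six. After diluting a 2 µM stock 4–40-fold, he should pipette about 200 µL into a 1 mL chamber with a cut tip and allow ten minutes. Two to five such additions usually reach a plateau. He can then wash with five to ten chamber volumes of loading buffer and count lines by total internal reflection fluorescence, using widefield to see whether dots are filaments tethered at one point.

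To validate his conditions, he should compare ten-minute loadings at 50 mM and at his assay salt. Each needs a twin blocked with free biotin after coating, and each is rinsed in its own buffer. Covered twins indicate nonspecific binding, for which neutravidin is the first thing to try. Uniformly sparse chambers call for a reagent check, followed by neutravidin. If the assay salt gives good coverage and a bare twin, he can use it throughout. If only 50 mM does, he should load there, exchange buffers and recount, trying neutravidin if filaments leave.

He asks, "What is the salt actually doing, and would a different explanation change your advice?"

It probably weakens the attraction between negative actin and positive avidin. Whether that attraction helps filaments reach the biotin pockets or just makes them stick remains unresolved. The loading difference holds either way, and the blocked twin reveals whether his attachment needs those pockets. He should start at 50 mM with the twin alongside.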